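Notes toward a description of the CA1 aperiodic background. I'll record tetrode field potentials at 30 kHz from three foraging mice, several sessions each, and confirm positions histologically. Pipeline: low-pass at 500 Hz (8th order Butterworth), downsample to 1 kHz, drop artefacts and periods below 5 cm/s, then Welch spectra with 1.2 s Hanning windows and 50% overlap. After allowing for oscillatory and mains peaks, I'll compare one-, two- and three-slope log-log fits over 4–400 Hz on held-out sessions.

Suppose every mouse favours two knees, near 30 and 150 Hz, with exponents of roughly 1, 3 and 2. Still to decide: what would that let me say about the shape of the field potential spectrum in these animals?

Let's check the top of the band first, because our filter cutoff sits exactly at the new Nyquist frequency. An eighth-order Butterworth passes a power fraction of 1/[1 + (f/500)^16], which is about 97% at 400 Hz and essentially 100% at 150 Hz. Downsampling folds 600 Hz onto 400 Hz, but only 5% of that power survives, and on an exponent of 2 it starts at 44% of the 400 Hz level. We therefore lose about 3% and gain about 2%. Turning an exponent of 3 into 2 between 150 and 400 Hz requires a 2.7-fold excess at the top, so processing cannot explain the bend.

Could a noise floor flatten the tail? Taking a rough CA1 level of 100–300 µV²/Hz at 30 Hz, we would need a floor near 0.1 µV²/Hz. Ordinary tetrode and amplifier noise is roughly ten or more times lower, making that unlikely. Spikes may contribute at these frequencies, but they are part of the extracellular potential, so they bear on the tail's origin without invalidating its description.

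We can therefore say that, during locomotion in these three mice, the CA1 aperiodic spectrum over 4–400 Hz is better described by three slopes than by one or two. It falls roughly as 1/f up to 30 Hz, steepens to 1/f³ up to 150 Hz, and then eases to 1/f². That shape generalizes to held-out sessions, although the fit alone does not identify the mechanism behind either knee.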